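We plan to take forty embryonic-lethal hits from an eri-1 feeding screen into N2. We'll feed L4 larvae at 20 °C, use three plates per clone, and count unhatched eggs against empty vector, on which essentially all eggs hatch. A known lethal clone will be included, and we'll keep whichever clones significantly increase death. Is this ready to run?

Moving hits out of a sensitised background raises the question of whether they will keep their direction. Weaker silencing, or silencing in fewer tissues, may produce an opposite effect, and with a graded signal such as gut dye uptake, a few eri-1 hits do reverse in wild type. Looking only in the original direction would miss them.

That requires a readout with room on both sides of the control, however. Essentially all your control eggs hatch, so no clone can appreciably improve on them. A hit that fails to transfer will simply show little or no lethality, which your scoring handles correctly. Run it as written, and keep the clones that kill N2 embryos.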